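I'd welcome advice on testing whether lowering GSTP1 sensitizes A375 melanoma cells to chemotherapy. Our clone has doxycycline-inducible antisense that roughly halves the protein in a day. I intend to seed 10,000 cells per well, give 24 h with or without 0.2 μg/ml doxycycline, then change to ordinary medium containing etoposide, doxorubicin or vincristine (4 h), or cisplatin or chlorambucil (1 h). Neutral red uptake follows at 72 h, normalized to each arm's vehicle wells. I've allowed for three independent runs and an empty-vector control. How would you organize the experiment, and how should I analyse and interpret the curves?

The first timing question is whether GSTP1 rebounds once doxycycline is removed. Your exposures last only 1–4 h, whereas recovery requires doxycycline to leave, antisense RNA to decay and new protein to accumulate. Halving in a day suggests turnover and dilution on roughly that timescale. Even with immediate resumption of synthesis, a 24 h half-time would take GSTP1 from 50% to only about 55% of normal in 4 h. That would not hide an effect during exposure, although later recovery could soften a role in delayed death signalling.

Growth space deserves a check. With doubling roughly every 20 h, 10,000 cells could become around 300,000 over four days. A 24-well plate is near its capacity at that point, while a 96-well plate would fill much earlier, flattening vehicle readings and inflating IC50s. Choose the well size so that vehicle signal remains proportional to cell number, or seed roughly 1,000–2,000 cells in 96-well plates.

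Your design can answer the question with doxycycline withdrawn as planned. Put induced and uninduced cells on the same plate, with about eight concentrations spanning each drug's full response, matched vehicles and cell-free blanks, and treat the empty-vector line identically. Prepare chlorambucil immediately before use, make cisplatin in saline rather than DMSO, and wash out all drugs consistently. Blot parallel wells at the start and end of exposure.

Normalize as planned, also inspecting raw vehicle values for growth effects of induction. Fit four-parameter logistic curves for each run, calculate the uninduced-to-induced IC50 ratio, and summarize the three paired log ratios with a confidence interval. A ratio above one that exceeds the empty-vector ratio supports sensitization by GSTP1 lowering. Expect modest, drug-dependent shifts. A ratio near one means that halving GSTP1 has little effect under this exposure, while leaving open what complete loss would do.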